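When is a broken binding site really broken? Bacterial RNA polymerase binds an alarm molecule, ppGpp, that helps cells survive DNA damage. The customary mutation of the site responsible has mild effects, possibly because binding lingers. Altering the pocket that recognises the molecule's base is far more damaging.

In yeast's protein shredder, the proteasome, trimming one residue from a particular anchoring tail leaves the assembly apparently stable, while deleting three exposes a weakness. Both modest edits make a working contact look unimportant.

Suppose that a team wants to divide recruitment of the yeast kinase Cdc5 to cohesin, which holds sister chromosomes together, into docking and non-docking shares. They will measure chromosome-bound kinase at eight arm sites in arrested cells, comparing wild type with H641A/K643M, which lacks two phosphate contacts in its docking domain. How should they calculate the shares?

Any such calculation counts whatever the mutation fails to remove as a different process. Here the domain's peptide-binding cleft survives, much as the base pocket and tail stump do. Perhaps for that reason, the mutant keeps roughly 50–70% of its signal, and the arithmetic would assign half or more of recruitment to a route that barely contributes.

The team needs a cleft-altering allele, W517F/V518A/L530A or W517F/H641A/K643M, either of which removes nearly all the signal. They should grow cells with a repressible wild-type copy, shut it off for the experiment, and verify matching protein levels. Only then should they estimate the non-docking share from input-normalised signals, as (cleft mutant − untagged control)/(wild type − untagged control).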